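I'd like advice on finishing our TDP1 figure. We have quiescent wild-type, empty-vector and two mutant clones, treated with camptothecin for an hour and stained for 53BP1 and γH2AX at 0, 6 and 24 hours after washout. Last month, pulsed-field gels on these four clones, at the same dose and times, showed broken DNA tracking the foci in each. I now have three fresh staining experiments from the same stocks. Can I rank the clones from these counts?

Go ahead and rank them by foci. Score the images blind with one threshold per marker, and set apoptotic nuclei aside. In each experiment, subtract the matched vehicle mean from the treated mean at every time. Order the clones by the excess at 24 hours, and also give that value as a fraction of the excess at washout. Show the three experiments as individual points, and call clones tied if you cannot separate them.

Foci become misleading when a genotype loses its damage signal while its breaks persist. Both markers can then fade together, making a severe mutant look mild, which is why an untested line needs a physical break assay before it is ranked. Your gels have already supplied that check for every clone in the figure, under the conditions you are using. Adding comets or chromosome spreads would answer a question you have settled.

Mention the gel validation in the legend. Revisit it if you add a mutant or change the drug, dose or growth state.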